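Tag-cleavage assays are meant to find the concentration at which a protein forms droplets once its solubility tag is removed. Weakly interacting variants can take half a day, probably through slow nucleation, so prompt imaging makes them seem unable to condense.

Microneedle patches are meant to leave drug in the skin. Poorly soluble tips can need days in minipigs, possibly for lack of water, and removal on the rat schedule pulls them out again. Each procedure ends before the slow case has shown what it can do.

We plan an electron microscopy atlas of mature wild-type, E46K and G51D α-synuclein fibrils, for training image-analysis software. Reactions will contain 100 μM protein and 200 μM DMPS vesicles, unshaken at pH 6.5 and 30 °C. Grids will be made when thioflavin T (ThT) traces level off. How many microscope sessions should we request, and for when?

Making a grid, like imaging droplets or peeling off a patch, closes the observation. One session at the first plateau would enter G51D as fibril-free and an early E46K state as mature. These variants can stay flat or pause between rises for 200–300 h, then overtake wild type 50-fold or more in ThT signal, by an unknown mechanism. One later session is also inadequate, because wild-type fibrils can widen and gain β-sheet at constant fluorescence.

1. Request three sessions, for spare wells sampled at 200, 400 and 600 h.
2. Take circular dichroism spectra at the start and with each sample.
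3. Program 600 h of ThT readings and record at least 400 h, with wild type's plateau under 1% of range.
4. Label images by age, since even 600 h does not prove maturity.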